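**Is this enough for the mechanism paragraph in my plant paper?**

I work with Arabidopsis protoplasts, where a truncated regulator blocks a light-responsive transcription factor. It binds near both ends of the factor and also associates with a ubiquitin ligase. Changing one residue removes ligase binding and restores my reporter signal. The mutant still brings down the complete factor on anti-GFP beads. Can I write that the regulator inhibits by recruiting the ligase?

**Best answer:** Repeat the pull-down with the factor missing one binding end at a time. Run wild-type and mutant regulator against both deletions and the complete factor, and confirm expression in the inputs. Keep the same truncated regulator you used with the reporter, because selectivity can differ between fragments.

Your present band could come entirely from one end of the factor. If wild type binds a deletion and the mutant does not, you have damaged the contact remaining in that deletion. You would then write that both ligase binding and one factor contact were lost, and that either or both may be needed. If each contact survives, a role for ligase binding is supported.

To go further, disable each contact to see which inhibition needs, and test whether shorter regulators inhibit without binding the ligase. See whether a still-active factor lacking the suspected end escapes inhibition, with another ligase-dependent reporter as a check for general disruption. These pull-downs will not prove direct contact.

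For now, say that inhibition depends on that residue.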